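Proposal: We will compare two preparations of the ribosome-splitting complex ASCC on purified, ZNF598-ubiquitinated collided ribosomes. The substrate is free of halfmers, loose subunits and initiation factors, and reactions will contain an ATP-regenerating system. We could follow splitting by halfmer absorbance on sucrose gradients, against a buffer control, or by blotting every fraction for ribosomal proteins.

Review: ATP exhaustion is the obvious concern, but the regenerating system covers it.

The first option identifies a product by sedimentation alone, which overstates its yield whenever another process makes something equally heavy. That is a real problem in anisomycin-treated human cells. Halfmers persist there without ZNF598, possibly as stalled initiation complexes, so one scores the shift from polysomes into 60S and 80S instead.

Such confusion needs a second source of halfmers, and your mixture has none. It starts without them and lacks the machinery to load new 40S subunits. An unpaired 40S on these messages must come from a ribosome that has split.

Use the absorbance traces. Give both preparations equal substrate and incubation times, integrate the halfmers consistently, and subtract the buffer control as planned. Blotting each fraction would add labour without being needed to assign these peaks.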